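If an MRI signal changes wherever nerve fibres are less well aligned, a brain researcher might reasonably take the slope as the effect of alignment alone. Unfortunately, poorly aligned regions also tend to hold less myelin. The slope absorbs that difference too, and can point convincingly to the wrong tissue change until both features are analysed together.

The difficulty arises whenever samples differ in two ways and the instrument responds to both.

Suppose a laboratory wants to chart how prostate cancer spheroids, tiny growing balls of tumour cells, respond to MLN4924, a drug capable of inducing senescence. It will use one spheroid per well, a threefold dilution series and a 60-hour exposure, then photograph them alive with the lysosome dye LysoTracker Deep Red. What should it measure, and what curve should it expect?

These samples will differ in both condition and quantity, and a camera adding up light responds to each. Senescence, like fibre alignment, is the feature on everyone's mind. Living tissue, like myelin, varies alongside it. Since untreated spheroids grow largest, reading their summed glow as senescence would suggest that the drug prevents the very state it can induce.

Analogy cannot say which influence wins, but for short treatments of these spheroids the answer is known. The dye gathers in the living outer layers, arrest brightens them only a little, and total fluorescence falls with dose in step with ATP. The laboratory should therefore treat it as a viability measure and expect a descending curve. It should apply 20 nM dye, read at a fixed time near eight hours, and record mean intensity and area beside the total. ATP from the same wells should then give a half-effect dose within about twofold of the dye's.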